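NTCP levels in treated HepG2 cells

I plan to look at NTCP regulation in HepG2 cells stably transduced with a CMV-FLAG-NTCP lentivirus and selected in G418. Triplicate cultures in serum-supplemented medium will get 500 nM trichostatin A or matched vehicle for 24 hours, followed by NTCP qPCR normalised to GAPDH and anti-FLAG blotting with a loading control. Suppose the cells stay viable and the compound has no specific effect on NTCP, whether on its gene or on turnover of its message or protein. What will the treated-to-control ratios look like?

My first thought is that no specific effect should mean ratios of one, but I need to ask what is driving NTCP here. HepG2 cells express very little of their own, so nearly all the message, and all the FLAG signal, comes from an integrated CMV cassette. Trichostatin A inhibits histone deacetylases, and integrated CMV promoters are commonly restrained by deacetylation and strongly induced when it is blocked. A dose of 500 nM for 24 hours is ample for that.

Could G418 selection have left the promoter fully active already? It only demands enough resistance protein for survival, often from a separate promoter, so I would still expect considerable room for induction.

The vehicle and serum are matched, and neither should separate the groups. GAPDH could drift under such a broad transcriptional drug, but it would have to rise as much as the transgene to hide the effect. That seems unlikely, and I can check its Ct at equal RNA input.

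So I expect both ratios to be clearly above one, as a rough estimate severalfold for the message, with FLAG protein rising too, though not necessarily in proportion. That would reflect activation of the vector and say nothing about native NTCP regulation. I would treat a matched CMV-FLAG-GFP line alongside to expose this, then study transcription at the endogenous gene in primary hepatocytes or differentiated HepaRG cells, and test turnover directly with a chase.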